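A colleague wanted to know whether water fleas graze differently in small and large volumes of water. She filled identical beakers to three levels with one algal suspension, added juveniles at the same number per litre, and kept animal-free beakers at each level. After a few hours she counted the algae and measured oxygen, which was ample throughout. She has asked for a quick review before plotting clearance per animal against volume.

The plot cannot isolate volume, because filling a beaker higher also changes the shape of the water. Even at equal volume, cladocerans clear less when the water is deeper relative to its width. They spend longer swimming upward, rest more and move more slowly, so they probably meet less food. Her design will tend to show clearance falling with volume, whereas widening the vessels would generally show it rising. Ample oxygen and control corrections do not help, since the grazing itself changes.

I recommend repeating the work as follows.

1. Calculate r = h/D for each treatment, where h is water depth and D is internal diameter.
2. Hold r constant across volumes, matching any assay she wants to compare against. This is the essential repair. For V in millilitres, D = (4V/(πr))^(1/3) and h = rD, both in centimetres.
3. If possible, run every volume at a second ratio and test the interaction, because proportional scaling still changes absolute depth.
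4. Prepare about six grazed vessels and six controls per geometry, with equal animal size, animals per litre, starting food and intermittent mixing.
5. Calculate clearance as V × ln(Cc/Cg)/(Nt), using final control density Cc, final grazed density Cg, animal number N and duration t.
6. Confirm that oxygen and control densities agree across shapes. To examine behaviour, film from two perpendicular directions and divide total distance by total time, including rests.
7. Run the old beakers alongside the new vessels before changing her routine assay.

Constant-ratio scaling is a reasoned precaution that has not been directly tested, which makes the second ratio worthwhile. The behavioural explanation rests on correlation, and the evidence covers young Daphnia and Moina in roughly 140–280 mL. Directional light or predator cues may override the pattern.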